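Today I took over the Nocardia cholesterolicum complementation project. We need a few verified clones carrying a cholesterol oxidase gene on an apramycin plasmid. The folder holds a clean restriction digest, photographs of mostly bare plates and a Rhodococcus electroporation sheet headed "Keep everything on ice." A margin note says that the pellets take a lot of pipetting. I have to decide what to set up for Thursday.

I distrust that heading. This species can clump heavily during cold washes, which would fit the stubborn pellets. More DNA or a harder pulse would leave those lumps in place, so my main change is to keep the wash bottles at room temperature.

I will grow 100 mL in brain heart infusion with 1% glycine and 0.25% Tween 80 to OD600 1.2. Without icing, I will spin at 2,400 × g for 10 minutes at 15 °C. Three water washes and one 10% glycerol wash follow, each checked for lumps. Only the final suspension, in 0.75 mL of 10% glycerol, goes on ice.

Straight away, I will pulse 40 µL with 5 µg of plasmid (1 mm, 1.25 kV, 25 µF, 100 Ω). After two hours in 400 µL of broth at 30 °C, cells go onto 50 µg/mL apramycin for three to five days, beside a no-DNA control. I will retest PCR-negative colonies.

I expect modest yields. The temperature advice rests on one strain, so if trouble persists, I will compare both wash temperatures on a split culture.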